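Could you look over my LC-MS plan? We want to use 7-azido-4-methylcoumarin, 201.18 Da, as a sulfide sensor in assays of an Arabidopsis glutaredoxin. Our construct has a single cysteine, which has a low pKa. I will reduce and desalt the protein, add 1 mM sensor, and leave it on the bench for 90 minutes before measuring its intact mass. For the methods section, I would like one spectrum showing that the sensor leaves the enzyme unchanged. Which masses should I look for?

Look for three, because your sensor is an aryl azide and may react with the enzyme. At millimolar concentration, such azides can modify a reactive cysteine within an hour at room temperature, with no copper or alkyne involved.

Take the reduced protein as zero, without assuming it will be the largest peak. Next, list the sulfenamide formed when the thiol attacks the azide and nitrogen leaves. Its shift is the average azide mass minus 28.01, which gives +173.17 Da. Finally, list sulfur loss at −32.06 Da, and set the deconvolution range low enough to include it. A search for the whole sensor at +201 Da would miss both products.

Run a vehicle sample alongside, plus protein whose thiol was blocked before adding sensor. Neither should show these shifts from its own parent if the free cysteine is responsible. Then sample several times across your 90 minutes.

The precedent is one unusually reactive cysteine with a different azidocoumarin, so your enzyme may react much less. Let the time course decide what your methods section says.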